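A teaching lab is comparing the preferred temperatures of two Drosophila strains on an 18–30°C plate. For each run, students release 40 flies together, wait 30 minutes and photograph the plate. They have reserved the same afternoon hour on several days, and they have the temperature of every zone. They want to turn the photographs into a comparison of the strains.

Each photograph shows where flies ended up, so the wait must cover settling. A fly tested alone settles in about three minutes, and waiting longer merely pushes later flies into different hours. Here, however, 40 flies share the plate, and the single-fly timing does not justify shortening a group run. Keep the 30 minutes.

If n flies occupy a zone at temperature T, they contribute n × T to the total. A run's mean preference is therefore Σ(n × T) / Σn. Compare the strains using runs as replicates.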